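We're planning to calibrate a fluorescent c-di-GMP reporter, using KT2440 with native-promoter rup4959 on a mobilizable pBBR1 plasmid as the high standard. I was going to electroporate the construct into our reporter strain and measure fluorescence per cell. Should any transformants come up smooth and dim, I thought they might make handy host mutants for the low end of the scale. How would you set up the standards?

A smooth, dim clone might simply carry inactive rup4959. Electroporation, unlike conjugation, has been linked to rearrangements of some such plasmids in P. putida, so bring yours in by triparental mating and sequence it from each standard.

Before labelling anything a host mutant, grow it without selection until cured, check that it lost the construct but kept the reporter, and mate the construct back. Look for persistent smoothness across fifty or more exconjugants on selective LB after 48 hours at 30°C. For this calibration, use a verified crinkly exconjugant and an empty-vector control.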